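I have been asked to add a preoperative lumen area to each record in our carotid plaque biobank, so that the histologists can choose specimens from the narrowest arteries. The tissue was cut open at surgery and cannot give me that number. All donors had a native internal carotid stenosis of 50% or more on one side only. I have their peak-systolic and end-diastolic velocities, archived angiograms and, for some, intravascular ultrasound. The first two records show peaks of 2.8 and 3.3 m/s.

Before converting any velocity, I need the total length of each narrowing. I will take it from the diastolic angiographic view where it appears longest. I would have expected extra length to slow the blood, but from about 7 mm, longer lesions show faster jets for the same opening. Selecting on speed would give the histologists long plaques mislabelled as especially tight.

Velocity therefore needs modelling against length over area. With length L in millimetres and velocities in m/s, I get area in mm² from 0.31 × L/(peak-systolic − 2.02) and again from 0.12 × L/(end-diastolic − 0.63). If those first two lesions prove to be 9 and 24 mm long, their systolic estimates are about 3.6 and 5.8 mm², making the slower one tighter.

I will remeasure when the formulas disagree markedly, and withhold estimates when a denominator is negative or near zero, or the area exceeds the normal distal lumen. Lesions under 7 mm get flagged, while near-occlusions and heavily calcified plaques stay out.

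These areas are rough, and not every laboratory finds the effect. I will check against our intravascular areas whether including length actually helps.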